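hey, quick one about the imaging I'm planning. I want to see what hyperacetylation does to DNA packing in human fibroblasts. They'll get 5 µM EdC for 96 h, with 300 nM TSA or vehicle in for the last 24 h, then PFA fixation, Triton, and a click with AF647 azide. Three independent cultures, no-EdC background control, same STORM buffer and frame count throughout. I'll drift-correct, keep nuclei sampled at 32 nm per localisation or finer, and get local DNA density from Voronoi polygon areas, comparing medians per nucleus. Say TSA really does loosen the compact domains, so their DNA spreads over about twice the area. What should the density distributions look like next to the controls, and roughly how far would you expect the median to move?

Voronoi density is the reciprocal of the area assigned to each localisation. If the same labelled DNA spreads over twice the area and yields the same number of localisations, its polygons double in area and its density halves. Because each localisation contributes one polygon, the median is weighted towards DNA-rich regions, so loosening compact domains should move it appreciably.

One possible confound is that TSA slows replication, reducing EdC incorporation in the final day and lowering density without any unpacking. However, both groups have already had 72 hours of labelling. With a doubling time of roughly 24 to 36 hours, about 75 to 88% of strands would be labelled by then, against 84 to 94% at 96 hours. Even immediate arrest would therefore cost only around 10% of the label per unit DNA, far short of a twofold effect.

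The measurement could also compress the difference. Repeated blinks produce small polygons regardless of packing, and the 32 nm criterion, equivalent to roughly 1,000 localisations per square micrometre, could exclude the sparsest treated nuclei. These would erase the shift only if isolated blink clusters dominated or many treated nuclei failed the cutoff. Dense genome-wide labelling makes the former unlikely, and local spreading largely preserves the nucleus-wide sampling density. Recording the rejected fraction in each group is enough to check the latter.

The TSA distributions should therefore shift towards lower density, with a depleted high-density tail and more localisations at low to intermediate densities, while still overlapping the controls. The median per nucleus should fall by up to about twofold, or 0.3 on a log10 axis, with median polygon area rising correspondingly. It will approach half the control value if most localisations lie in the domains that expand. Allowing for already open chromatin and blinking, a drop of roughly 30 to 50% is a reasonable expectation.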